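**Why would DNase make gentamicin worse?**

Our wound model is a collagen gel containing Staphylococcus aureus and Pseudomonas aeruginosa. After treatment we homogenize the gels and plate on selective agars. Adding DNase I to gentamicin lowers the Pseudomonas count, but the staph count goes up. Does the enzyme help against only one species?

**Best answer:** Your plates cannot establish that. DNase can break up staph aggregates that your homogenizer leaves intact, turning one colony-forming unit into several and obscuring any added kill.

Include gels given only DNase and gels given only buffer, and count each species in the surrounding liquid too. More staph with DNase alone would fit dispersal, although growth or reduced competition could contribute. Next, compare clump sizes in the homogenates. Where they differ, wash away gentamicin and give all arms a short, nonlethal digestion. Judge the benefit from fresh counts once microscopy shows comparable dispersion.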